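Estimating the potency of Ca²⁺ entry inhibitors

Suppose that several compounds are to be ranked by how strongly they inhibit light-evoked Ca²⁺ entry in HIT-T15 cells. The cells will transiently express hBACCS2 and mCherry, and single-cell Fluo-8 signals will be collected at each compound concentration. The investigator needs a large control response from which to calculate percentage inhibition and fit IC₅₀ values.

Potency estimates depend on the uninhibited signal, and restricting analysis to the brightest cells makes that signal smaller. In this line, responses to hBACCS2 alone decline with expression, and usable Orai is limiting in strong expressers. A well containing unusually bright cells can thus appear inhibited.

The remedy is to encode the species-matched channel on the same transcript, as in hBACCS2-IRES-ORAI1-IRES-mCherry. Responders are then plentiful across the expression range.

Cells are loaded in the dark with 2.5 μM Fluo-8/AM, 24–36 h after transfection. They are stimulated and imaged at 488 nm and 0.2 Hz in room-temperature Ringer's solution with 2 mM CaCl₂, and ΔF/F is taken at 100 s. Cells with high resting Ca²⁺ or dye-saturating responses are counted and omitted. Nonresponders are retained, since they include fully inhibited cells.

At each concentration, percentage inhibition is 100 × (1 − mean treated ΔF/F ÷ mean vehicle ΔF/F). Run the whole series with the ORAI1 construct, set the expression window from measured vehicle responses, and fit every compound's IC₅₀ within that window.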